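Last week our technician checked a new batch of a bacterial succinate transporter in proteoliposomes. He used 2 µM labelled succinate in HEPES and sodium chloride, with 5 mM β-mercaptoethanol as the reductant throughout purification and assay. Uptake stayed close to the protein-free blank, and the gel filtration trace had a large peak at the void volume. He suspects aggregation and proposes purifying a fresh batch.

His proposal is sound. A buffer can silence this kind of transporter when it contains millimolar amounts of something that shares succinate's paired carboxylates, as the reductant TCEP does. He used β-mercaptoethanol, which has no carboxylates, and neither HEPES nor the salt has any, so that explanation does not apply. The void peak makes aggregation the natural suspect. He should purify fresh protein, keep only the well-resolved transporter peak, reconstitute it promptly and repeat the uptake measurement in the same buffer.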